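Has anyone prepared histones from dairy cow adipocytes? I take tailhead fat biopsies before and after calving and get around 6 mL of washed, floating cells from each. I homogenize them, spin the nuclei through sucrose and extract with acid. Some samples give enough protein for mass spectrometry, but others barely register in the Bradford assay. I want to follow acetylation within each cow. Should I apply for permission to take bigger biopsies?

**Best answer:** Add 0.33 M sulfuric acid directly to the drained cells, leaving out the nuclear preparation altogether. That preparation is the likely source of your low, erratic yields, and dropping it may double or triple what you recover. You should still get mostly histone, since a fat cell has only a thin rim of cytoplasm and most nonbasic proteins are insoluble in acid.

Try 6 mL of acid for your 6 mL of cells, although the best ratio is unsettled. Dounce five times right away, centrifuge for 10 minutes at 250 × g, and pipette away the oil. Save both remaining fractions, as either can carry histones. Mix them in a new tube and turn it slowly at 4°C for two hours. Follow with an hour at 100,000 × g, also at 4°C, and recover protein from the supernatant using 25% trichloroacetic acid.

This advice rests on limited experience with human material, so split one bovine sample between the two routes. Probe both extracts and whole cells for H3 and H2B, loading the same cell equivalents. Loading equal protein would hide the losses.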